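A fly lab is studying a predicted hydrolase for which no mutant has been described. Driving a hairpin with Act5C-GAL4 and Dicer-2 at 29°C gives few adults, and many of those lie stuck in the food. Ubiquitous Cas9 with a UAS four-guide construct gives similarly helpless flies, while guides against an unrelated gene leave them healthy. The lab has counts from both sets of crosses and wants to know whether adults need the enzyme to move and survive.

A treated fly experiences both loss of the target and whatever else the reagent does. Hairpins can silence other transcripts, and Cas9 can cut elsewhere or disturb an overlapping gene. Many insults immobilize flies, so two unrelated side effects can look identical. Agreement is therefore possible with a dispensable gene, and healthy controls only clear the control guides. To separate the causes, remove the gene without the reagents, then apply the reagents without the gene.

1. Compare knockdown at 25°C, 29°C, and 29°C with Dicer-2, alongside hairpins against dispensable genes. Distrust sickness that recurs across targets or needs the strongest condition.

2. Make germline nulls, which matters most. Cross the guide line to nos-GAL4 with UAS-Cas9 and screen a few dozen founders. Sequence two independent frameshifting deletions of essential coding sequence, and check whether the target lies inside another gene.

3. Score trans-heterozygotes at the original temperature against Mendelian expectations and control crosses. Invert vials before eclosion, because adults lost in the food mimic developmental deaths. If nulls share the defect, claim a requirement, ideally with rescue.

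4. If nulls are normal, repeat the knockdown in null and wild-type backgrounds. Genetic compensation predicts protection in nulls. Harm that persists without a functional target is an artifact.

5. Count knockdown adults and their non-knockdown siblings, calling them a and b in the null background and c and d in wild type. Calculate OR = (a/b)/(c/d), with 95% limits exp[ln OR ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval above 1 indicates protection. Continued lethality with a tight interval around 1 indicates an artifact. Test each reagent separately.

How often agreement misleads is unknown, and normal-looking nulls may have subtle defects. Until nulls or convincing rescue are available, report that the reagents caused immobility and that a requirement remains unconfirmed.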